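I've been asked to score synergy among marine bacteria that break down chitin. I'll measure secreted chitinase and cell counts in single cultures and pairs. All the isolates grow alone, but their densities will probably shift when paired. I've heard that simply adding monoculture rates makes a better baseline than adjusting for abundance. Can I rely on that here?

First I need to see whether chitinase per cell changes with density. I'll grow the main producer alone in triplicate to its solo, paired and intermediate densities, fixing chitin and harvest time.

For Bacillus and Paenibacillus amylase, abundance weighting multiplies the error severalfold and can masquerade as synergy or suppression. Simple addition works well for independently growing Bacillus, but for my marine isolates it is only a promising candidate.

If activity per cell holds steady, I'll scale that strain by count. If not, I'll add the rates and try that baseline on a few pairs before scoring anything.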